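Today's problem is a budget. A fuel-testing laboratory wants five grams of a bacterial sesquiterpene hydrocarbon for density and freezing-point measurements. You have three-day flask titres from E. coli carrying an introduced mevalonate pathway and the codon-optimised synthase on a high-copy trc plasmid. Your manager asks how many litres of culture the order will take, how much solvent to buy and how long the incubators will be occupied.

The arithmetic is easy. Culture volume equals the required mass divided by the product of titre and purification recovery. But insert today's titre and you may budget for three times the culture you need.

Why? Despite all those gene copies, trc can deliver too little synthase. Its substrate, farnesyl diphosphate, backs up and inhibits mevalonate kinase. Additional enzyme probably helps at both places.

So before quoting, place the synthase by itself under T7 on a ColE1-type plasmid. Use a DE3 lysogen, because something has to make T7 RNA polymerase. Hold the precursor genes at a moderate level with lacUV5 on p15A. Grow this beside a trc version sharing the host and precursor plasmid, try several IPTG concentrations, and measure daily for three days. Turning up IPTG alone is no substitute, since both modules respond.

Please do not just divide your quote by three. The evidence is narrow, and some synthases gain very little. Use the better measured titre, then allow four litres of flask capacity and 200 mL of nonane per litre of culture.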